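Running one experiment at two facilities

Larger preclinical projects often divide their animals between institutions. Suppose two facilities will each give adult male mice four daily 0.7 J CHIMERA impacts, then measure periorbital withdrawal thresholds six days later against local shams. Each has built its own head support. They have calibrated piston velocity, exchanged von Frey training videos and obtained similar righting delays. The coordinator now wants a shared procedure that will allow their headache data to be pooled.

The shared procedure must specify and verify the contact point on the head. Different supports can shift it by millimeters, enough to change the outcome. Expect marked allodynia from bregma impacts and roughly sham-like thresholds from impacts about 5 mm anterior. Both delay righting similarly, so the facilities could pass every existing check and still average a real effect with almost none.

Define head position by the same external landmarks at both facilities, centered on bregma. Ink each piston and exchange photographs of the marks. Each facility should then pilot sham, bregma and any differing original position at equal energy. Fit threshold = sham mean + impact-site effect within each facility, and report the contrast between positions with a confidence interval. Before enrolling the main cohort, confirm grimacing around day five and increased trigeminal Egr1 around day seven. Brain gliosis alone does not establish agreement.

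The placement effect has little independent replication, and the tolerable positioning error is unknown. The local pilots show whether each support is adequate.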